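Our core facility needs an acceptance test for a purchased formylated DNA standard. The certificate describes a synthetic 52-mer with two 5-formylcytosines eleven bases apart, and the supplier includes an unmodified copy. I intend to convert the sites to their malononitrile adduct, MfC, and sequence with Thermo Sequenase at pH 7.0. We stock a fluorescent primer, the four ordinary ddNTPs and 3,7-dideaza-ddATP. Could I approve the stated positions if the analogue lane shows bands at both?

Those two bands would not be enough, because strands can stop there without incorporating the analogue. Despite MfC's reputation for reading as T, Thermo Sequenase inserts both A and G across from it, and an inserted A makes the enzyme pause. Your test needs to reduce those stops and show how much of each band they account for.

1. Treat the standard and the unmodified copy with malononitrile, and clean up both.

2. Prepare nucleotides to give 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP in the reaction. This is the main adjustment. It sends more strands through the adduct with G, leaving fewer stalled at the first site and more available to report on the second.

3. Set up six tubes for each DNA, with 3 pmol primer annealed to 4 pmol template in every tube. Keep the buffer at pH 7.0, where the protonated analogue discriminates against T while still pairing with MfC.

4. Give the first four tubes 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP, respectively. Put 112.5 µM 3,7-dideaza-ddATP in the fifth. Leave terminators out of the sixth, which will display the pausing that persists even with the adjusted nucleotides.

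5. Add 2 U enzyme per tube, for a total volume of 10 µL. Incubate for two hours at 60 °C and load equal amounts on a denaturing gel.

6. Check the ordinary sequence in the first four lanes. Expect some ddGTP termination at MfC, and don't reject the lot on the assumption that this means unmodified C.

7. Inspect the fifth lane at template T positions. If it has bands there, repeat with less analogue.

Approve the two positions only if each gives an analogue band clearly stronger than its counterpart in the sixth lane, with no corresponding signal from the unmodified copy.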